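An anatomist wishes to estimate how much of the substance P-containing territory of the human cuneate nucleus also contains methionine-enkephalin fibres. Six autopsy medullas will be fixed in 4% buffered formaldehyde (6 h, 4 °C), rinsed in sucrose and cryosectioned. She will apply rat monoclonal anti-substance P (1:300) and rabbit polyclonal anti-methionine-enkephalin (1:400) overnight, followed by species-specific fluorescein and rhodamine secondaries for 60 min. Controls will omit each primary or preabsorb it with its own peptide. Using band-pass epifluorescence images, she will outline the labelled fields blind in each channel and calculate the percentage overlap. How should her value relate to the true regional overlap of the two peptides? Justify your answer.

We are dividing the area labelled in both channels by the area labelled for substance P, so let's ask what differs between the channels besides the peptide. Both come from the same section, so shrinkage and sectioning plane cancel. Antibody specificity and detection sensitivity need not.

Could either primary recognise the other peptide? That would inflate overlap, and preabsorption with its own peptide would not expose it, because both the intended and cross-reactive staining would vanish. But substance P ends in Phe-Phe-Gly-Leu-Met-amide, whereas methionine-enkephalin is Tyr-Gly-Gly-Phe-Met with a free carboxyl group. These are quite different epitopes. We would need cross-binding strong enough to draw a false field of fibres, which is unlikely. The omission controls separately cover secondary cross-reaction and bleed-through.

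Next, the peptides may survive the postmortem interval differently, and the two stains will differ in brightness. Missing faint enkephalin territory would lower our value, while missing a substance P-only fringe would raise it. However, we are outlining fields, so a dimmer plexus keeps much the same boundary unless whole stretches become undetectable. In adequately stained tissue, we would expect mainly a modest error at sparse margins.

Finally, adult human brainstem contains lipofuscin, which glows in both channels. That could bias an automated pixel count, but it forms granules in cell bodies, persists in the controls and is readily distinguished from varicose fibres by someone tracing them.

We should therefore expect her percentage to approximate the true regional overlap, with some boundary uncertainty and no strong reason for a large bias in either direction. It measures the share of substance P territory that also contains enkephalin fibres, without implying that individual fibres contain both peptides.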